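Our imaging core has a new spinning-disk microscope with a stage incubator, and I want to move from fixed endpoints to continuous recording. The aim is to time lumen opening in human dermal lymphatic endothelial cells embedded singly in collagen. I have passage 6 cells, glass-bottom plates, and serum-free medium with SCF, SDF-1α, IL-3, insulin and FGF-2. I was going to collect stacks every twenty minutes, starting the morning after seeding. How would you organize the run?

Change the medium before you spend any microscope time. With only those five factors, you will probably record cords that rarely hollow out and then seem to dismantle themselves. Four drugs that counter regression, present from the outset, let these cells build open tubes with no VEGF-C or phorbol ester.

1. Make the base from Medium 199 and Reduced Serum Supplement II, which supplies insulin. Include 40 ng/mL each of SCF, SDF-1α and IL-3, plus 50 ng/mL FGF-2. Reserve some for control wells.
2. Supplement the rest with 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin. The first two elevate cyclic AMP, and the others inhibit p38 and HDAC6, respectively. This is the decisive step. Match the solvent in the controls.
3. Mix the cells into 2.5 mg/mL collagen I at 2 million/mL, and let it gel for 30 minutes.
4. Add the media straight away. Do not wait for the cultures to look unhealthy before giving the drugs.
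5. Start recording on seeding day, as soon as the plate can go on the stage, at coordinates you have already chosen. Waiting until morning could hide whether a structure failed to form or formed and collapsed.
6. Pause at 48 hours to give each well a fresh batch of its own medium, including the drugs where used.
7. Fix at 72 hours, label CD31, and return to the same coordinates. Use orthogonal views to confirm that the spaces you timed are real lumens, then quantify tube area.

In treated wells, watch for intracellular vacuoles, with open, branching tubes developing over 48–72 hours. Report your timings as those of drug-treated cells.

There is no established effect size, and the support is chiefly visual and from one group, so try a short pilot in a few wells first. Do not count on the networks lasting through a longer recording without testing that separately.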